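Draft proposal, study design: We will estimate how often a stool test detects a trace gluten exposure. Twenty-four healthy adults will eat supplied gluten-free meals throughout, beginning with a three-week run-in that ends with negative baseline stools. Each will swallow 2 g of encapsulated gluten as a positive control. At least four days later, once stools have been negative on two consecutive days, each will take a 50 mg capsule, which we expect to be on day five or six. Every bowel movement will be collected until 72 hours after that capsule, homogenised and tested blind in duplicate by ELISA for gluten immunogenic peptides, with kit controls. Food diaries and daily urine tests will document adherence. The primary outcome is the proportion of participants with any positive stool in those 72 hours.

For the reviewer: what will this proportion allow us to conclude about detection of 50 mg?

The positive control is forty times the test dose, so a remnant of just 2.5% would equal the entire 50 mg capsule. Gut transit commonly takes one to three days, but the colon mixes and retains its contents, and slower participants could plausibly still be passing a few percent on days five to nine. That is exactly when the primary outcome is measured, and the ELISA cannot tell which capsule a peptide came from.

Two consecutive negative days reduce this risk without removing it. Excretion need not decline smoothly, and a concentration just below the cutoff can rise above it in a smaller or drier stool, or when retained material moves on. Residue too low to register alone could also add to the signal from 50 mg and carry it over the threshold. This matters most when the test dose is itself near the detection limit, as seems likely here. Since any one positive stool counts, just three affected participants would raise the estimate by 12.5 percentage points.

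Other explanations are better controlled. The three-week run-in and negative baselines should eliminate the previous diet, homogenisation deals with patchiness within a stool, and blind duplicates limit reading errors. Supplied meals, diaries and urine tests make substantial lapses unlikely, although they could miss traces. None of these measures identifies late excretion of gluten that the investigators themselves administered, and there is no comparable period without the 50 mg capsule to show how often positives would recur anyway.

The proportion will therefore describe how often stools are positive after 50 mg taken a few days after 2 g. I would expect it to overstate detection of an isolated trace exposure, if it errs, with sampling uncertainty of up to about twenty points either way. I am unsure how large the bias would be, but confident that this design cannot measure it.

I recommend reversing the order. Give 50 mg directly after the run-in and negative baselines, complete the 72-hour collection, and only then give 2 g. The positive control still serves its purpose, and the primary outcome can then reasonably be attributed to the trace dose.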